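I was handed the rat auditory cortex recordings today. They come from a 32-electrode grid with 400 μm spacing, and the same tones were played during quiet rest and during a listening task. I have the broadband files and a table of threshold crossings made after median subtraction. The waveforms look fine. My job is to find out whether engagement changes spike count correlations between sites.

I could correlate the table this afternoon, but what would I be counting? The median only takes out what the whole grid shares. Background common to part of it survives and can trip several thresholds at once, even with respectable waveforms. If a tenth of the events are shared artifacts, a true correlation of 0.10 reads as about 0.19. If that background changes when the rat works, I could mistake it for an effect of engagement.

First I'll measure each pair's fraction of crossings within ±0.5 ms. Chance is the other channel's rate times 1 ms, so 2% at 20 spikes/s. If the excess is widespread, discarding a few electrodes won't help. I'll need to whiten the voltages across channels and detect again.

I'll high-pass the broadband data at 300 Hz with a third-order Butterworth, forward and backward, drop dead channels and subtract the median. Call that X. From its covariance C = EΛEᵀ, I'll build the ZCA matrix W = E(Λ + εI)^(−1/2)Eᵀ, with ε just big enough to tame near-zero eigenvalues. ZCA lets me keep my electrode map.

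That first covariance includes spikes, though, and I want only background. So I'll flag everything beyond 3σ in WX, recompute C from X without those stretches, rebuild W and apply it to the entire recording.

Only then will I threshold, trying −6σ of the whitened background and looking at the waveforms. I'll align events to their minima, discard deflections beyond 20σ and keep the lower of any two minima within 0.2 ms.

Support for this is qualitative and comes from macaques, so I need plots of coincidences and correlations against distance for both pipelines. Excess coincidences should mostly go while rates and waveforms hold. If rates drop, I'll match them, since losing spikes also lowers correlations. My write-up should mention that multiunit pooling and drift can still raise the values, and that whitening could distort real submillisecond synchrony.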